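Addition of β-mercaptoethanol (βME) is used to detect dehydroalanine (Dha) and dehydrobutyrine (Dhb) when checking lanthipeptide cyclization. In at least one scaffold, Dhb is more reactive in the cyclized peptide than in a linear one. Dhb inside a labionin ring, directly after the central residue with its quaternary carbon, adds βME under mild conditions. Expect roughly a third to react in one hour and most in five hours. The same Dhb in a linear analogue stays unreacted over five hours. If you assume that Dhb is too sluggish to react, or that a ring shields it, you will misread this adduct as leftover Dha or failed cyclization.

The cause isn't established. The ring may distort Dhb into a better Michael acceptor, or the linear peptide may hide its Dhb by folding or aggregating. Whether the effect extends to other scaffolds, other Dhb positions or lanthionine rings is open, so check any cyclized peptide that contains Dhb.

1. Treat with βME. Workable conditions are 10 µM peptide and 10 mM βME in 20 mM Tris-HCl, pH 8.0, at 37 °C. Measure the +78.01 Da adduct by mass spectrometry at one and five hours. Don't read the fraction that reacts as the fraction left uncyclized.
2. Establish cyclization independently. On a separate aliquot, an iodoacetamide adduct (+57.02 Da) indicates free cysteine. Look for suppressed MS/MS fragmentation within the rings. Use hydrolysis, derivatization and LC-MS to distinguish labionin from lanthionine plus Dha, which has the same mass.
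3. To compare Dhb reactivity with and without the ring, replace the ring-forming serines and cysteine with alanine, confirm that the threonine is dehydrated, and treat this linear analogue alongside. It lacks Dha, so an adduct on only the cyclized peptide fits either reactive Dhb or leftover Dha until the structure is settled.

Avoid mutating that threonine to make a no-Dhb control: in this scaffold, alanine or serine there gives lanthionine instead of labionin.

The effect doesn't apply once Dhb is consumed in a crosslink, such as one to histidine, which blocks βME addition without changing the peptide's mass. A missing adduct therefore fits either crosslinked or unreactive Dhb. NMR shows free Dhb, while hydrolysis and LC-MS show the crosslink.

When a peptide could contain free Dhb, do not conclude from a βME adduct that Dha remains or that cyclization failed, even if a linear control is unreactive. Test for free cysteine and confirm the ring type first.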